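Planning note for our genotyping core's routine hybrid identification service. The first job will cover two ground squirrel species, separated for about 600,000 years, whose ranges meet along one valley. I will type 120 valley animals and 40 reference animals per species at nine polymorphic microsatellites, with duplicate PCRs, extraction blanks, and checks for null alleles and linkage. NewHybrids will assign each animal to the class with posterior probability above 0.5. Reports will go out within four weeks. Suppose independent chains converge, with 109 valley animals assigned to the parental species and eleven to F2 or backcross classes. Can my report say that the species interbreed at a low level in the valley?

The claim rests on eleven of 120 animals, about 9%, so the issue is whether pure animals could be misassigned that often. Duplicate PCRs, blanks and checks for null alleles and linkage make laboratory artifacts an unlikely source. Convergence shows that the chains agree on the answer under the model, but does not show that the markers can distinguish the classes.

Species separated for 600,000 years can still share many microsatellite alleles through common ancestry and recurrent mutation to the same length. A first backcross carries an allele from the other species at only four or five of nine loci on average. When alleles are shared, a pure animal with a few uncommon ones can look much the same, and a threshold of 0.5 accepts it on weak evidence.

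The valley and reference animals may also differ in more than their opportunity to hybridize. If the references were collected elsewhere to ensure purity, they come from different local populations, and ground squirrels often show strong geographic structure. An allele native to one species in the valley, but scarce among its 40 references, could then be credited to the other species.

The absence of F1 animals does not settle the matter, since rare crosses can leave many later descendants. It does mean that all the evidence lies in the classes that nine loci resolve worst. Simulating pure genotypes from the references would estimate part of the error, but would miss the geographic difference.

The report should therefore not state that the species interbreed, because there is a substantial risk that some or all of the eleven are misclassified pure animals. It should go out within the four weeks listing them as unconfirmed candidates, with any claim of interbreeding held until they and a sample of apparently pure valley animals have been typed on a much larger panel of species-diagnostic SNPs.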